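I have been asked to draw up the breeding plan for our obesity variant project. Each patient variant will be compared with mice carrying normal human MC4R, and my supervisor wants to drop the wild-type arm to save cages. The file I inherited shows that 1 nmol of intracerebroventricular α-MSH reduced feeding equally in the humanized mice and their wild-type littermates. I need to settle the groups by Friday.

Keep the wild-type arm until we retest at a lower dose. Even a natural agonist can drive an insensitive receptor to full effect at 1 nmol, so our reference line could itself be impaired. I will give both genotypes vehicle, 40 pmol and 200 pmol α-MSH, then test the genotype-by-dose interaction on baseline-normalized intake. Those amounts have limited support, so a pilot must place the lower one near the smallest that reliably works in littermates. A deficit there that disappears at the higher dose means reduced sensitivity, and the wild-type arm stays.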